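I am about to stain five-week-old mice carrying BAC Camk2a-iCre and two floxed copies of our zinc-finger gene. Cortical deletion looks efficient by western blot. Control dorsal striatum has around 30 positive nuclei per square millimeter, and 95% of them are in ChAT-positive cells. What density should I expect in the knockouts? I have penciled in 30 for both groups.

Pencil in about seven. Although known as a projection neuron driver, this line also recombines in approximately 80% of striatal cholinergic interneurons. Multiply that by the cholinergic share of your positive cells to get the loss, leaving 30 × (1 − 0.95 × 0.8) once residual protein clears. An efficient locus could leave fewer. The 80% figure is not widely replicated, so check it by staining a reporter cross for ChAT. Then count protein-positive nuclei and ChAT-positive cells separately against Cre-negative littermates. Unchanged ChAT density would mean the neurons survived losing the protein.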